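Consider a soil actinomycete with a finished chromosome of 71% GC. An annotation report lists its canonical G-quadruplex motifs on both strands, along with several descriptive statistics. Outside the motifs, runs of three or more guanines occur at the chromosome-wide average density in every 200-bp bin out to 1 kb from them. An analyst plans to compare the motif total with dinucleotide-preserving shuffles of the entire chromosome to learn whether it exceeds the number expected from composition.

Whole-chromosome shuffling misleads when motifs lie within broad G-rich patches, as they often do in low-GC genomes. It disperses the guanines that made chance matches likely, and the expectation must then come from shuffling within 1-kb windows. Here, however, the sequence around the motifs has the same guanine-run density as the chromosome at large. The motifs do not occupy such patches, and the planned comparison is appropriate.

The analyst therefore generates about 1,000 shuffled chromosomes and searches both strands of each under the rules used for the original. If k of the N shuffles contain at least as many motifs as the real sequence, then p = (k + 1)/(N + 1). The observed count and null mean are reported together with the effect size, log2((observed + 0.5)/(null mean + 0.5)).

A significant result can be read in the ordinary way, as more predicted motifs than composition explains. Counting each recurring motif sequence once shows whether repeats account for it. Whether the motifs are under selection, or fold in living cells, requires separate evidence.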